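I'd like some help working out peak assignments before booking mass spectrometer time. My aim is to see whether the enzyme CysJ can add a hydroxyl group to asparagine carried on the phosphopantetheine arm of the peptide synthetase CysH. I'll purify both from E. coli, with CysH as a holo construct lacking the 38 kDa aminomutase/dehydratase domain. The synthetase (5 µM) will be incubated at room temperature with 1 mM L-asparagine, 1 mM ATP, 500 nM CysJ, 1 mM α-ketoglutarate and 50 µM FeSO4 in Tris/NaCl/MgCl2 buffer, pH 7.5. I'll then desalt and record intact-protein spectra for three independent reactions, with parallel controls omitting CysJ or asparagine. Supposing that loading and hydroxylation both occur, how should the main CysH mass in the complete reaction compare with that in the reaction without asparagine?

I'll take the baseline first. Without asparagine, CysH should be the holo protein with a free thiol. The phosphopantetheine arm and the deletion are common to both samples, so they drop out of the difference. Loading adds asparagine, 132.12 Da, minus the water lost in forming the thioester, giving 114.10 Da. Hydroxylation inserts one oxygen and adds another 16.00 Da.

Could the deletion change the chemistry? It could make this construct behave differently from full-length CysH, where the aminomutase/dehydratase domain may process the residue further. But to change this assignment it would have to prevent loading or hydroxylation, and I'm supposing that both occur. Removing that domain actually simplifies things, because it removes the obvious enzymatic route to a product 18 Da lighter. It only limits what I could later claim about the full-length protein.

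I also wonder about iron and oxygen oxidising CysH itself, since an oxidised methionine adds 16 Da too. To move the main peak, that would have to affect most molecules, whereas minor satellites are more likely under these mild conditions. The controls would expose it as well: the reaction without asparagine still contains CysJ, iron and α-ketoglutarate, so general oxidation should show up there as holo plus 16 Da.

I therefore expect the main CysH species in the complete reaction to be about 130 Da heavier than in the reaction without asparagine, or 130.1 Da using average masses. The control without CysJ should sit at plus 114 Da, 16 Da below the complete reaction. Incomplete conversion would leave some holo and plus 114 Da species alongside the product. On a protein this large, I'd book an instrument and desalting method that can cleanly separate deconvoluted peaks 16 Da apart.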